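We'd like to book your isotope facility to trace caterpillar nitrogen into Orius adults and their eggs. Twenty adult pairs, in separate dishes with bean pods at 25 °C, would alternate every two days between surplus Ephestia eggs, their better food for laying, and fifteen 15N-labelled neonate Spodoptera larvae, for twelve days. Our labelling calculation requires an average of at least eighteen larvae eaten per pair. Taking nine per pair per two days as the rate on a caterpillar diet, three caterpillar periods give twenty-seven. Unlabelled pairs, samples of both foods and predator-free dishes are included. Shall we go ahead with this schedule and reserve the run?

Three periods at nine larvae each do give twenty-seven, and reaching eighteen requires only six per period, so the schedule tolerates a one-third fall in consumption. Fifteen larvae per dish is enough to supply either rate. My concern is where the nine comes from: it describes predators on a caterpillar diet, whereas these pairs will meet caterpillars between spells of unlimited, better food.

An Orius living on larvae alone has to keep attacking them. One that has just spent two days filling up on Ephestia eggs can draw on its reserves, take moisture from the bean pod and pass up prey that wriggles and defends itself. Hunger should return during the two days, especially in a laying female, but the eggs then come back and reset it. If that delay cost one day of normal feeding in each period, the total would be about thirteen or fourteen larvae. I cannot tell whether the effect will be that large, but losing just sixteen hours per period would use up the whole margin.

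The controls deal well with other problems. Predator-free dishes estimate larval losses unrelated to predation, while unlabelled pairs and food samples establish the isotope baseline and source values. None of them makes the predators eat enough, so a shortfall would emerge only after the labelled material and booking had been committed. Offering more larvae is unlikely to fix a lack of appetite, and dropping Ephestia could reduce the egg production needed for the analysis.

I would hold the reservation and first run the exact twelve-day alternation with about eight pairs and unlabelled larvae, counting fed-on carcasses against predator-free dishes. If mean consumption is comfortably above eighteen, allowing for variation among pairs, book the schedule unchanged. If it is marginal or lower, use the observed intake to recalculate the larval 15N enrichment needed, and reserve the run once the larvae can be labelled to that level.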